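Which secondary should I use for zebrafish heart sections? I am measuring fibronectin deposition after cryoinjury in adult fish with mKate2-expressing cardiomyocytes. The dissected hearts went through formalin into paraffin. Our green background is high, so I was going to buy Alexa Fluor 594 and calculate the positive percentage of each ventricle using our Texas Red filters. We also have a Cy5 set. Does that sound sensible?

Best answer: Buy Alexa Fluor 647 and use the Cy5 set. Wax histology does not reliably switch mKate2 off. It can glow unaided in a dewaxed section, right where you would look for 594. As an illustration, fibronectin covering 10% of a field beside fluorescent muscle covering 60% would read as 70%.

Support for this comes from qualitative observation in mouse airway, so test your fish before ordering. Take one transgenic and one nontransgenic heart, injured and processed alike. Dewax, rehydrate and coverslip with just DAPI, then capture each channel with the same exposure and contrast for both. If the transgenic muscle is brighter through Texas Red, the protein has survived. Matching the injury matters because wounds can alter autofluorescence.

Use those slides to choose your Cy5 cutoff too, making sure that reporter bleed-through contributes next to no area. Validate the fibronectin stain on nontransgenic hearts.

As a bonus, surviving mKate2 gives you a map of the muscle to compare with a trichrome stain on the next section.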